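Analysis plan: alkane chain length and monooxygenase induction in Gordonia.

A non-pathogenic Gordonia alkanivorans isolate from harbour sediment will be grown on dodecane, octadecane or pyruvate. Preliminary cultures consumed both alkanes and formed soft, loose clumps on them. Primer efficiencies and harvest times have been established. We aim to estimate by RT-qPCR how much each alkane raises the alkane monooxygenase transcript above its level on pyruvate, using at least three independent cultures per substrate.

**Rationale.** The decisive choice is to pair high-dose lysozyme with silica purification, which almost always yields intact RNA from this genus. Although the mycolic acid envelope seems to demand force, steel beads tend either to release no RNA or to fragment it.

**Harvest.** We will take approximately 10 mg of wet cells and aspirate all liquid. Soft alkane clumps require no washing. The wash with 500 µL each of 0.1% Tween 80 and then 0.5% NaCl is reserved for dense aggregates grown on fats.

**Extraction.** Cells will be suspended in 100 µL of lysozyme (40 mg/mL) and kept at 37 °C for 60 minutes. Neither concentration nor time will be reduced, and SDS will be omitted because it offers no clear gain. We will then add the column kit's lysis buffer and follow the manufacturer's directions. TRIzol will not be substituted, as intact RNA is unlikely by that route. All samples will receive DNase and a control without reverse transcriptase.

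**Acceptance.** We anticipate a few hundred ng/µL in 50 µL. A260/280 must exceed 1.8, and A260/230 must reach 2.0. Gels should show defined 23S and 16S bands in a ratio near 1.4–1.5. Smeared samples, or those with a ratio at or below 1, will be excluded.

**Replication.** Because the procedure has limited validation and surface hydrophobicity is a poor guide to failure, a pilot on alkanes and pyruvate will estimate the success rate, p. Assuming independent failures, the chance of at least three successes from four cultures is p⁴ + 4p³(1 − p). We will grow four if p is about 0.9, giving roughly 95% assurance, and five if it is nearer 0.8.

**Interpretation.** Fold changes will be normalized to stable reference genes and reported with confidence intervals. Large responses should survive the digestion, but its effect on transcript levels is unknown. Small differences will be interpreted only after comparison with cells stabilized at collection.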